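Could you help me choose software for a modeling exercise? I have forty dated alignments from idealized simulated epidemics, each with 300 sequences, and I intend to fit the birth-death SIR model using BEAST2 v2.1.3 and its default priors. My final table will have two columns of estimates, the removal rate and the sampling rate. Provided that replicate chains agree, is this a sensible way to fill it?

Yes. I would change the plan if you needed host population size or transmission rate. On such simulations, converged default runs put the former about fivefold high and the latter typically tenfold low. Findings vary among labs, so you would then check your setup against known values and estimate those two by approximate Bayesian computation with a tree-shape kernel.

Your table, however, holds only removal and sampling rates, which BEAST2 estimates more accurately than that slower method. Run all forty as planned, confirm convergence, and tabulate both rates.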